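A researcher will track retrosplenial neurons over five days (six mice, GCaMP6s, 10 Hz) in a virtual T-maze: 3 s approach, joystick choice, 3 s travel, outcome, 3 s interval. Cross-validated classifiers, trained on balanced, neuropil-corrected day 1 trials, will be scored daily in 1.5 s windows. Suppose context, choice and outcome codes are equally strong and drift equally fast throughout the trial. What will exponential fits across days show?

My first thought is whether GCaMP6s could make one code look more durable than another. Its signal decays over roughly one to two seconds, so activity spills into neighbouring 1.5 s windows. That would distort the comparison if a stable epoch bled into an unstable one, but here drift is equally fast throughout the trial. Mixing those signals blurs when information appears without appreciably changing its decay across days.

I also wonder whether one classifier could borrow another variable's signal, since context and choice coincide on correct trials. Balancing the trial types removes that shortcut in training, and there is no more stable code to borrow anyway. Imperfect cell registration could speed the apparent decay, but it would have to affect one code's neurons selectively to separate the curves, and I see no reason for that here.

I therefore expect context, choice and outcome accuracy to fall towards chance with similar time constants, differing only by sampling noise, across the windows where each is decodable on day 1. Any window starting at chance has no meaningful decay to fit, and very slow drift would be loosely constrained by five days.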